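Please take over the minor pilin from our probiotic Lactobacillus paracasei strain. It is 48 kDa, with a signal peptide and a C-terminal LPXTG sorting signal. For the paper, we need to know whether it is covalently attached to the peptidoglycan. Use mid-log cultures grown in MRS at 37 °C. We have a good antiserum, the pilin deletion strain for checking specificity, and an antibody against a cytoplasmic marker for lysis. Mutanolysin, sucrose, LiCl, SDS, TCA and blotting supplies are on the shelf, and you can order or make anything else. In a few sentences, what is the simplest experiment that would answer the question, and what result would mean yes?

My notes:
The LPXTG signal tells me this protein is probably a sortase substrate, but a pilin can be joined to another pilin as well as to a wall precursor. A high molecular weight ladder that survives SDS would therefore show polymerisation without establishing anchoring. I need to follow the peptidoglycan itself.

Would mutanolysin in sucrose be enough? It is convenient, and the cytoplasmic marker would reveal lysis, but dissolving the wall also frees proteins that were merely bound or trapped there. Washing with LiCl first removes mainly ionically held material, so resistance to it proves little. Boiling SDS is a much stronger test because it removes membranes and noncovalent partners while leaving peptidoglycan insoluble.

Long covalent pili still worry me, since they might stay caught in intact sacculi and emerge on digestion without ever having been anchored. Breaking the cells before extraction reduces that risk, and a mock digest shows whatever simply leaches out. I also can't insist on a 48 kDa product. An anchored monomer would carry wall fragments, while a subunit within a pilus would run far higher, because mutanolysin leaves the bonds between pilins intact.

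I'll break the mid-log cells, boil the wall pellet in SDS until the washes contain no pilin, and wash out the detergent. Then I'll incubate equal halves with and without mutanolysin, spin, and blot the supernatants, using the deletion strain and cytoplasmic antibody as supplied. My one added precaution is to use a gradient gel and transfer it with the wells attached, so large polymers aren't missed.

Yes means specific pilin signal that stays with the SDS-cleaned walls and becomes soluble only with mutanolysin, with no cytoplasmic marker present. I'd be confident calling that covalent attachment. Signal near 48 kDa would support direct anchoring, whereas a ladder or high smear alone would show linkage as part of a pilus, possibly through another subunit, and that is how I would word it for the paper.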